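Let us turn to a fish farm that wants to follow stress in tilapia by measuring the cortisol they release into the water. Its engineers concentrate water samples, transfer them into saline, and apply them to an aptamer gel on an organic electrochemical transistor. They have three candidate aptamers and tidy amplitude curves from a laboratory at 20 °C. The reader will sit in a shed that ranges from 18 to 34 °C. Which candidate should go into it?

Compare all three across the shed's temperatures, and give each a polarity at every temperature. The laboratory winner could report rising cortisol correctly at dawn, miss it at noon, and show it falling in the afternoon, all while still binding.

Why? Temperature probably changes the shape the aptamer starts from, so binding may compact it, extend it or barely move it. Capacitance varies inversely with layer thickness, which is evidently how an uncharged steroid registers even in a dilute gel in saline.

So make triplicate gels and matched nonspecific DNA controls, and hold them at 18, 21, 25, 30 and 35 °C. Wait for a steady blank at each, then raise cortisol in 15-minute steps. Subtract that blank from the on–off amplitude to get a signed R. For responses clearly beyond the controls, fit R = Rmax·c/(KD + c) to free concentration c.

Look closely around any null, using calorimetry to check binding. Choose a candidate that stays strong without flipping, or thermostat the reader away from the null. Our evidence comes from one platform, and some aptamers may never flip.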